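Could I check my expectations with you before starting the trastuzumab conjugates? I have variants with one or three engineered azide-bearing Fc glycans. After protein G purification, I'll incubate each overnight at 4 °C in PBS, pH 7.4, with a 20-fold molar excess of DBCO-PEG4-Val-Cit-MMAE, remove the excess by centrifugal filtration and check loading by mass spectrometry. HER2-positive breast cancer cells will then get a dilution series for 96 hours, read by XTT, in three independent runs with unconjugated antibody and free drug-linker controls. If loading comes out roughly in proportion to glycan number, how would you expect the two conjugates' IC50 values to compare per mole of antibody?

Let's follow the drug into the cell. Both conjugates have the same Fabs, so they should bind HER2 and be internalised at similar rates. Lysosomal proteases then cleave the linker and release MMAE, assuming the usual self-immolative PAB spacer is present. If one antibody carries three times the drug, we need roughly a third as many internalised antibodies to deliver a lethal dose.

Could conjugation destabilise the antibody enough to cancel that advantage? Extra glycans and hydrophobic drug can lower the Fc melting temperature, but we would need to lose something like two thirds of the active three-glycan conjugate. Clicking in cold PBS is gentle, leaves the disulfides intact and places the drug on flexible sugars far from the binding sites. Even a drop of several degrees would leave unfolding well above 37 °C. Serious loss during a dilute, four-day assay is therefore unlikely, and the faster clearance of heavily loaded conjugates in animals does not apply in a dish.

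We might also carry free drug-linker through the filtration, which would make both conjugates look more potent and narrow the gap. However, the intact linker masks MMAE and has no HER2 targeting, so it should be much less potent than the conjugates. A small residue after repeated buffer exchanges should contribute little, and our free drug-linker curve will tell us how much would be needed to matter.

We should therefore expect the three-glycan conjugate to have the lower IC50 per mole of antibody, by roughly threefold, with the two curves lying close together when plotted per mole of MMAE. The exact ratio may drift, since receptor occupancy is not linear in dose and any drug-free antibody competes for HER2. Unconjugated trastuzumab should give only partial growth inhibition by comparison.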